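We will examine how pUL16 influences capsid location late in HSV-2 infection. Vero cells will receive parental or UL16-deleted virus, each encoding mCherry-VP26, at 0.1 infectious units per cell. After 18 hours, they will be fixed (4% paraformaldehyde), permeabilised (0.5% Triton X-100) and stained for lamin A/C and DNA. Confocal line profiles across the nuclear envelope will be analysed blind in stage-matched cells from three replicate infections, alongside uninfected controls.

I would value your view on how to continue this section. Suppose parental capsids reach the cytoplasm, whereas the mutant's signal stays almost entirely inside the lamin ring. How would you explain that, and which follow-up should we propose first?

Let's draw the route: capsids assemble in the nucleus, package DNA, bud through the inner nuclear membrane and enter the cytoplasm. Our mutant's signal stops before that crossing.

Could mCherry be responsible? VP26 fusions can impair the virus and form nuclear aggregates, but our parent carries the same tag and gets out. The tag would have to cause a near-complete block only when pUL16 is absent, which is possible but less likely. Could mutant cells simply be earlier in infection? At this low multiplicity, spread will differ, but stage matching largely covers that.

We also rely on fluorescence standing for capsids. The tag needs no antibody access, so permeabilisation won't hide it, but it labels empty shells and unassembled VP26 as well as filled capsids. That limits how precisely we can place the block.

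Our best reading is that pUL16 is needed for efficient nuclear egress of HSV-2 capsids. We should first propose thin-section electron microscopy, counting A, B and C capsids in the nucleus, perinuclear space and cytoplasm, with a repaired or complemented control. Retained DNA-filled C capsids would support an egress defect, whereas few C capsids would point to packaging or stability.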